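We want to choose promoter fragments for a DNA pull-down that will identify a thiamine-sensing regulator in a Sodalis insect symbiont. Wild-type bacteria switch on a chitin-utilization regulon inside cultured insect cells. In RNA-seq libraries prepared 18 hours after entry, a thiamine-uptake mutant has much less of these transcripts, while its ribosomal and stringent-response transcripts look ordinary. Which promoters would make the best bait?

A gene's read count reflects its share of the RNA present. Ignoring length, that share is m/M, where m is its transcript number and M is the total. If a cell shuts down and its existing transcripts dwindle to a fraction k, the share becomes km/kM, which is still m/M. Ribosomal and stringent-response transcripts can therefore look normal in an inactive cell.

Now let wild type induce a gene f-fold while the mutant induces nothing. The mutant-to-wild-type ratio is roughly 1/f, exactly as if that gene were specifically repressed. Your thiamine sensor may not exist.

Separating these explanations requires demanding new, unrelated expression. Give both strains an anhydrotetracycline-inducible fluorescent reporter and verify it in culture. Pulse separate sets of colonized cells shortly after entry and at 18 hours, including vehicle controls and viable counts. For each replicate, calculate R = bacteria above the vehicle threshold / all independently labeled bacteria.

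If living mutants respond early but lose the response while wild type keeps it, they are quiescent, and these reads cannot guide bait selection. If their late R holds up, a regulator is worth pursuing.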